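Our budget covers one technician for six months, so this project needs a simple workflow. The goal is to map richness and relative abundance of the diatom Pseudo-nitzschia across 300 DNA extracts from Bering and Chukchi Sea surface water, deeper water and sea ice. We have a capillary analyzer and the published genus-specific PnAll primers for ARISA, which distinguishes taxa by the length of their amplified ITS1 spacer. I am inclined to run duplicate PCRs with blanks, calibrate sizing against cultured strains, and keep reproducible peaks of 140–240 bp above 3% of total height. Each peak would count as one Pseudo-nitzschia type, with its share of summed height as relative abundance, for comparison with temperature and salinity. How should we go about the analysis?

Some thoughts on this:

With 300 extracts, duplicates come to 600 PCRs plus controls, or about seven plates, which leaves one technician time to spare. Sizing drift could split one type into two, but capillary precision is usually within a base, and cultured standards and duplicates should keep our bins consistent.

Peak height is an imperfect measure of abundance because ribosomal copy number varies among species and shorter products tend to amplify better. Those biases should be broadly consistent across samples, so we can still follow environmental trends in the share of ITS1 signal. Likewise, the 3% cutoff simply means that richness refers to the commoner types.

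The harder question is whether every peak belongs to Pseudo-nitzschia. Primers are only known to be specific against the organisms they were checked on. Fragilariopsis is a very close relative and is often abundant in Arctic sea ice and nearby water. Close relatives tend to share primer sites and have similar spacer lengths, so its products could fall within 140–240 bp. They would repeat in duplicates, leave blanks clean and pass the height cutoff, while cultured Pseudo-nitzschia would tell us nothing about them. Each would add a false type and shrink every true share. Worse, the error would concentrate in ice and cold meltwater, creating exactly the sort of temperature and salinity pattern we are looking for. I think this is a substantial risk, though I cannot say how many peaks it would affect.

We should keep ARISA, but identify the peaks before counting them. In the first month, we should profile a spread of samples and send PnAll amplicons from about 24 for sequencing, covering both seas, all three habitats and the recurring peak sizes. We can then match lengths to taxa and calculate richness and shares using only confirmed Pseudo-nitzschia peaks, reporting shared or unidentified lengths separately as unresolved. That modest addition should fit within six months and lets us interpret the map as belonging to the intended genus.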